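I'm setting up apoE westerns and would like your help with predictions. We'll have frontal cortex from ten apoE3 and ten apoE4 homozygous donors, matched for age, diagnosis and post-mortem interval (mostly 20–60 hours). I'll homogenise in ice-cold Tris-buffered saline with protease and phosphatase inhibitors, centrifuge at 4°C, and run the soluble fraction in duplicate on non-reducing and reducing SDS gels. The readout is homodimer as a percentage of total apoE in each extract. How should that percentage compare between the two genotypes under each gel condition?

Let's put the sequences on the board first. ApoE3 has one cysteine, at position 112, so two chains can form a disulphide. ApoE4 has arginine there and no cysteine anywhere in the mature protein. SDS separates ordinary non-covalent assemblies, so we are mainly detecting that covalent link.

Now, 20–60 hours after death is long enough for redox conditions to change, and some dimer could form then or during extraction. Does matching the interval cancel that? It doesn't, because only apoE3 can respond by forming disulphides. But that also means oxidation cannot reverse the comparison or give apoE4 a disulphide dimer. To erase the difference, we would need essentially all the apoE3 dimer to be lost, which is unlikely in cold buffer without reductant. Since our readout is the percentage in the extract, the timing of bond formation matters only if we later claim the same percentage for living brain.

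We should also ask whether the genotypes differ in solubility or degradation, and whether dimer and monomer transfer equally. Taking a ratio within a lane cancels loading differences, but it does not cancel those effects. They could shift the apoE3 percentage somewhat, yet they cannot plausibly turn a comparison of present versus absent into equality.

So on non-reducing gels we expect a clear homodimer band in E3/E3 extracts, probably a minority of total apoE, roughly several percent to a few tens of percent, and essentially zero in E4/E4 extracts. The dimer often runs around 90–100 kDa despite its nominal 68 kDa mass. On reducing gels we expect essentially zero in both genotypes, with the apoE3 dimer signal joining the monomer at about 34 kDa. Any faint band that survives reduction or appears equally in E4/E4 should not be counted as disulphide homodimer.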